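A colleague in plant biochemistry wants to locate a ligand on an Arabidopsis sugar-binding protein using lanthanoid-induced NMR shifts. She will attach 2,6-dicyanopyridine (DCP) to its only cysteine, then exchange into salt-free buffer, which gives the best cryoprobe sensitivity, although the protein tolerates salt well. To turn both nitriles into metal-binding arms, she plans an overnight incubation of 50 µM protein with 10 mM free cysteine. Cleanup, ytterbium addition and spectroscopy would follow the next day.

A 200-fold excess sounds generous, but I would not trust it to build this tag. When DCP sits on GB1, 10 mM cysteine converts neither nitrile overnight in salt-free buffer. With 300 mM NaCl it converts only one, and the second tends to persist below about 100 mM cysteine. She risks spending her spectrometer time on a protein without a finished metal site.

My own suspicion is that cysteine's charged carboxylate slows the reaction and that salt eases the repulsion. Her protein will not necessarily respond to salt as GB1 does, but she has good reason to start with conditions that convert both nitriles on GB1 and give nearly complete conversion on ERp29 and maltose binding protein. I recommend the following changes, of which the second matters most.

1. Attach DCP as planned. Extra salt does nothing for the speed of this step.
2. Remove the surplus reagent by exchanging into 50 mM Tris-HCl, pH 7.5, with 300 mM NaCl, then treat 50 µM protein with **0.5 M cysteine and 300 mM NaCl for 30 minutes** at 25 °C in the same Tris buffer. Include 10 mM TCEP so that cystine does not precipitate, and adjust the mixture to pH 7.5. Less cysteine or salt could conceivably suffice, but these amounts are a sound starting point.
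3. Take intact masses before and after the condensation. Each cysteine contributes 104 Da, so the finished product is **208 Da heavier** than the DCP-protein. A substantial peak at the starting mass or at +104 Da means the sample is not ready.
4. Once conversion is confirmed, exchange into the salt-free NMR buffer and add ytterbium. The salt leaves with the excess cysteine, so cryoprobe sensitivity is unaffected.

She should replace the overnight incubation with the half-hour reaction and hold back the ytterbium until she has seen +208 Da.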